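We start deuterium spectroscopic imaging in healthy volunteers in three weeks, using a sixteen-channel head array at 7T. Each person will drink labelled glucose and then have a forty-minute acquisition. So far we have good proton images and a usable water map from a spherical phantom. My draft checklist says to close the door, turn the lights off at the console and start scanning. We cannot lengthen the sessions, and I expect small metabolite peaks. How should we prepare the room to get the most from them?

Change the lighting line in your checklist: plan to isolate the circuit at its breaker. The console may darken the lamps while their drivers and power supplies go on producing noise near 46 MHz, which good proton images do not exclude. Simply comparing lit and dark scans would miss any interference that they share.

Before the first volunteer, find out what your room requires.

1. Get facilities staff to trace and label the lighting breaker. It may be in the technical room. Obtain permission for operators to use it, and verify that emergency lighting, oxygen monitoring, ventilation and the intercom still work.
2. Put your sphere in the array and shut the RF door. Acquire deuterium noise with transmission disabled and with gain and bandwidth unchanged throughout.
3. Run several rounds of lights on, console off and breaker off, to separate real effects from drift.
4. Examine the noise spectra and standard deviations of all sixteen channels, and their covariance.
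5. Calculate R = standard deviation in the tested state / standard deviation with the breaker off. You retain 1/R of the SNR, and recovering it takes R² times the averaging. With your fixed duration, an R of 1.25 would forfeit a fifth of the SNR.

Unless console-off is just as quiet, follow this routine at each visit.

1. Make the volunteer comfortable, explain that it will be dark and close the RF door.
2. Turn off the breaker, whether or not the lamps are lit.
3. Verify that you can still monitor the volunteer. Check a quick noise scan against a breaker-off reference with comparable loading. If it is high, inspect the door seal and other powered devices.
4. Keep the circuit isolated until acquisition ends, then restore it before moving the volunteer out.

Take prescans and phantom calibrations in that same state, because phantom-derived coil weights assume similar noise covariance in people.

Support for this routine is limited to one 7T site, so I cannot predict your gain. If the breaker makes no repeatable difference, your original checklist is fine. Test again whenever the lighting is altered.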